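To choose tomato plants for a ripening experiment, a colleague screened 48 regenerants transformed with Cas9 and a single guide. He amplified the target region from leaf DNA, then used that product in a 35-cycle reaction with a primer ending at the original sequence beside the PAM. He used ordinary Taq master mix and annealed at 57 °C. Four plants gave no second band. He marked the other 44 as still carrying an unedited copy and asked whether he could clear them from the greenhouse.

Clearing those plants could throw away biallelic mutants. With the 1.5 mM MgCl₂ typical of master mixes, Taq can extend a wild-type primer on alleles carrying one-base indels or even three-base deletions. His bands therefore do not establish that an unedited copy remains.

He should take wild type and sequenced mutants, including a one-base indel, and vary both temperature and magnesium. Annealing at 62–65 °C for 16–30 cycles can suffice at plant loci, but findings are inconsistent across labs, so he must verify it with a gradient.

Alongside this, he should try 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂ in magnesium-free buffer for 40–45 cycles, annealing at or above Tm. Template must stay constant, and so must the 200 µM dNTPs, which bind magnesium. Fine steps matter because 0.1 mM can separate good discrimination from total failure.

The right setting amplifies wild type in three repeats, leaves mutants blank and ideally detects about 1% wild type. He should rescreen with it, beside standard reactions, and sequence plants yielding a first-round product but no selective band, since in-frame edits may retain function.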